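Does leaving something out of an experiment mean that it is absent?

Frog larvae placed in clean-looking water with no food can still fill their guts, possibly with microbes or debris. Anyone who credits all their growth to yolk may overestimate how efficiently yolk becomes tissue.

Human UDP-glucose dehydrogenase, an enzyme, emerges from production in E. coli gripping a bacterial metabolite that inhibits it. Ordinary purification leaves the metabolite attached, so the enzyme starts sluggishly even though nobody has added an inhibitor.

In both, an uncounted input can make the supposedly untreated condition partly treated.

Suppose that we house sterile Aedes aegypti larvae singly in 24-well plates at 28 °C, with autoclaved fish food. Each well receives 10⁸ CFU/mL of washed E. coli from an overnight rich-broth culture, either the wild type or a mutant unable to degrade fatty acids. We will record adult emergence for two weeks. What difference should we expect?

The plan removes a source of nutrients while adding a mass of material made elsewhere. If that material meets the same need, the removal will look harmless.

| Case | Assumed missing | Way in |
|---|---|---|
| Frog | Food | Possibly debris in water |
| Enzyme | Inhibitor | Bound since production |
| Mosquito | Benefits of the pathway | Probably nutrients in added cells |

Expect similar adult yields, which would tempt you to call the pathway dispensable. The enzyme can be stripped with a borate wash, but rinsing bacteria leaves their contents inside, so you must add fewer.

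A heavy inoculum conceals this pathway's contribution. Include both strains at about 10³ CFU/mL, where the population must build itself from the diet. Expect the mutant to fall behind there, with perhaps half to two-thirds of larvae becoming adults. Before attributing that to metabolism, plate water samples and fourth instars to confirm that it proliferates and colonises like the wild type.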